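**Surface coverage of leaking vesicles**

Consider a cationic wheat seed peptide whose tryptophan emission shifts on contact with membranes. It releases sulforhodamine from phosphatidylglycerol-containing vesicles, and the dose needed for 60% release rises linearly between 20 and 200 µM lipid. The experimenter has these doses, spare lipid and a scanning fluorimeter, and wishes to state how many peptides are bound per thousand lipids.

Free and membrane-buried tryptophans emit at different wavelengths, so spectra can count unbound peptide. Leakage lines, however straight, give apparent partition coefficients, sometimes severalfold higher; evidence is slim, so compare both.

Record blank-corrected spectra of matching dye-free mixtures. Fit two log-normal bands, taking the free band's position and width from a peptide-only standard. Its amplitude relative to that standard, times the standard's concentration, gives free peptide. Subtract this from total peptide, divide by lipid and multiply by 1,000. Repeat across both concentration ranges, because partitioning can vary non-monotonically.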